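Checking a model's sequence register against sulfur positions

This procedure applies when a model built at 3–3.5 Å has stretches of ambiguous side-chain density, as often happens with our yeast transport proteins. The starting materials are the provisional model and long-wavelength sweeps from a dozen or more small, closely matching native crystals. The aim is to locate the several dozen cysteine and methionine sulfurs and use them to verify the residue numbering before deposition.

A map made hastily from routinely merged data may lack real sulfur peaks, casting doubt on a correct register. Residual scale errors can overwhelm anomalous differences of about 1%.

1. Remerge all consistently indexed, unmerged sweeps in phenix.scale_and_merge, with Friedel mates separated. This matters most, because local scaling and anomalous weighting preserve the differences that produce the peaks.
2. Use a minimum_datafile_fraction of about 0.05 when sweep lengths differ greatly, since the default excludes short ones.
3. Include every isomorphous crystal unless a Phenix-merged subset is clearly superior, because individual anomalous correlations say little.
4. Check the pooled signal before booking more collection. Seek a half-set anomalous correlation of roughly 0.6 or better, multiplicity in the hundreds, and I/σ well over 100, because merely respectable data may not suffice. These guides are provisional, so compare other merges too.
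5. Find sites with SHELXC and SHELXD, cutting at d″/σ of 1.3–1.4, and confirm them by density modification. Only then compare them with the model, since false sites would misdirect rebuilding.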